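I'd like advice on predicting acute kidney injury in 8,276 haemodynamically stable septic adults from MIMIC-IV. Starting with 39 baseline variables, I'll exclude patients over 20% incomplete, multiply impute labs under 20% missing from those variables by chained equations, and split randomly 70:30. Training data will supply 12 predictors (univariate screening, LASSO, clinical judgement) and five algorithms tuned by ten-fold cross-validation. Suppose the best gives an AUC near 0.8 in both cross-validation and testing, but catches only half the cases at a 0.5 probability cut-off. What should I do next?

An AUC measures ranking across all thresholds, whereas sensitivity describes one threshold. When kidney injury is the minority outcome, a well-calibrated model gives many eventual cases probabilities below 0.5. An AUC of 0.8 with 50% sensitivity is therefore unsurprising.

One possible concern is that imputing before splitting lets test patients inform the imputation model. However, it uses only baseline variables, without the outcome, and missingness is limited, so any optimism should be very small. Selecting predictors before cross-validation could also flatter that estimate, but there are about 5,800 training patients for 39 candidates, and the similar test AUC argues against meaningful overfitting.

The next step is to check calibration and choose a clinically appropriate threshold, with no need to rebuild or rebalance the model. Using out-of-fold training predictions, recalibrate if necessary and select a lower cut-off that reflects the cost of a missed injury relative to a false alert, for example one achieving 80% sensitivity if the alert burden is acceptable. Lock that threshold, then report test sensitivity, specificity, predictive values and decision-curve net benefit. Sensitivity will rise at the expense of specificity, and external validation should precede clinical use.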